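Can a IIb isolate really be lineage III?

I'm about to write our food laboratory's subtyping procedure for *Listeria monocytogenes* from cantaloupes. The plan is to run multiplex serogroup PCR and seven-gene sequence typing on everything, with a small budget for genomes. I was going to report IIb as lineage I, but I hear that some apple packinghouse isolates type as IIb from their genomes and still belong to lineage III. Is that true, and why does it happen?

Yes. Sequence type (ST) 1512 is lineage III and types as IIb in silico. It happens because the IIb call depends on ORF2819, and that marker is not exclusive to lineage I. The software detects it correctly, so repeat testing gives the same answer. The mistake comes when someone translates IIb into a lineage, which credits lineage I with an isolate belonging to lineage III.

Most IIb clones in apple packinghouses are indeed lineage I. Your PCR targets the same marker, so your melon isolates could show the occasional mismatch as well. I would write the procedure like this.

1. Report the PCR marker pattern and molecular serogroup as such. Do not turn them into an antigenic serotype.
2. Wherever a genome is available, run core-genome MLST, such as the 1,827-gene scheme. Make a neighbor-joining tree from pairwise allele differences, with references covering lineages I through IV. The isolate's branch determines its lineage, regardless of serogroup.
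3. For the others, see whether your seven-gene data can do the job. Concatenate the seven sequences for the same references and for the publicly available ST1512, and build a tree.
4. Provided ST1512 groups with lineage III, try that tree on one isolate from each of your IIb STs.
5. Spend the genome budget on those representatives if ST1512 is misplaced or your own isolates have weak support. There is no need to begin by sequencing everything.

Should a backlog develop, it might help to take novel STs and singletons first. A singleton has no known ST within one allele of it across the seven loci. That status alone says nothing definite about lineage.

In your report template, use "serogroup IIb, lineage unconfirmed" until a tree has placed the isolate or a representative of its ST.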